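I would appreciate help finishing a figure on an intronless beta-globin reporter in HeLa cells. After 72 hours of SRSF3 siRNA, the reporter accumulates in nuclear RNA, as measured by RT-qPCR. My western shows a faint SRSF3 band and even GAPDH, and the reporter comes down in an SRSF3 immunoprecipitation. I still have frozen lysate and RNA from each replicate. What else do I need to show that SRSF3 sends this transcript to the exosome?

HeLa cells depleted of SRSF3 also lose RBM7, ZCCHC8 and MTR4, which make up the nuclear exosome adaptor NEXT. That loss could explain much or all of your accumulation, even though SRSF3 binds the reporter, and your current blot cannot reveal it. Its size and mechanism are unsettled, so start with your frozen lysates.

1. Probe every knockdown and control for SRSF3, RBM7, ZCCHC8, MTR4, RRP40 and GAPDH. This matters most. Use the same panel for any NEXT knockdowns, because these proteins affect one another's levels.

2. Quantify against a dilution series of control lysate, since a weak antibody can make partial loss look complete.

3. Check the abundance and splicing of the mRNA for any protein that falls. Normal mRNA does not overrule the blot.

4. Repeat with independent SRSF3 siRNAs, and compare SRSF1 and SRSF7 knockdowns, which should spare NEXT. Agreement among siRNAs addresses off-target effects but leaves indirect ones open.

5. Measure a promoter upstream transcript beside your reporter in nuclear RNA, with RRP40 knockdown as a positive control. If both rise without SRSF3, suspect a general decay defect.

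6. Restore the lost partners and reblot the whole complex. MTR4 alone may not bring back the other two, so a failed MTR4 rescue excludes only MTR4 loss as the sole cause.

7. Mutate the reporter's SRSF3 sites and measure decay in undepleted cells, where NEXT is intact. Follow nuclear and cytoplasmic RNA, because SRSF3 also supports export.

A nonadditive double knockdown with the exosome would not decide the matter, as both explanations predict it. If the partners and the control substrate hold steady, this indirect route is unlikely. Otherwise, write that SRSF3 promotes turnover directly or indirectly, and name NEXT loss as a possible cause. Direct recruitment remains plausible, and both routes may operate.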